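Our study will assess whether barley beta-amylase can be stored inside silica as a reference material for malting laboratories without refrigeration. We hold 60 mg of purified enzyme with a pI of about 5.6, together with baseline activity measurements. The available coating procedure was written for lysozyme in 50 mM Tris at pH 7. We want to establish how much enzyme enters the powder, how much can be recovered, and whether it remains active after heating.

Buffer selection will come first, because it can decide whether there is any powder to analyse. Acidic proteins can give essentially nothing filterable in Tris, probably through poor attraction to anionic silica. Our leading candidate is 50 mM glycine at pH 7.4, free of Tris and additives, in which capture can be almost total. Support for it is limited and the mechanism is unproven, so we will verify it for this enzyme.

1. We will prepare 1 mL reactions containing 1 mg/mL enzyme in glycine, standard Tris, and Tris with 20 mM calcium chloride, each with an enzyme-free blank. Prehydrolysed tetraethyl orthosilicate will be added at 1:50. We will track pH because glycine barely buffers at 7.4.
2. After one hour, we will centrifuge at 14,500 × g, wash with water and assay the liquids. The primary outcome is capture, defined as 1 − (protein mass in supernatant and wash)/(input mass). Visible precipitate will not count as success, since additives such as magnesium can increase it while leaving most protein uncaptured.
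3. The condition with the highest capture will be scaled up. We will collect on a 0.7 μm glass-fibre filter, assay the filtrate, wash and dry for 24–48 hours, allowing for roughly 2.5–3.5 mg of powder per milligram of enzyme.
4. Each milligram of powder will be released for one hour in 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, under hydrofluoric acid precautions. After buffer exchange, measured recovery will be compared with input. We will budget about 0.27 mg of protein per milligram of powder.
5. Powder and untreated solution will each be stressed at 37 °C for seven days and, separately, at 95 °C for 2.5 hours. Released enzyme and stressed solutions will be compared with unstressed enzyme by SDS-PAGE, circular dichroism, light scattering and starch hydrolysis, since capture alone does not establish activity.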